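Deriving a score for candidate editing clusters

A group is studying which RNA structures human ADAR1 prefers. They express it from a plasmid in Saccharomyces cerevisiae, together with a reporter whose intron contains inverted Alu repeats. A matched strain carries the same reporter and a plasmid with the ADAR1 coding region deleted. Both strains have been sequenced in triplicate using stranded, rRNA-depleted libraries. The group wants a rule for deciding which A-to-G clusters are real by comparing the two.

A hurried analyst might credit mismatches in the deletion control to ADAR2, and so retain artifacts. That explanation belongs to mammalian cells, where ADAR2 can keep editing intronic repeats after ADAR1 is lost and a double knockout is needed. Budding yeast has no ADAR of its own, so the ordinary two-strain comparison works, as the following derivation shows.

1. Inosine is read as guanosine. Define a region's signal as E = G/(A+G), summed over its reference adenosines.

2. G reads arise from editing and from a background of sequencing errors, misalignment and DNA variants. Approximately, E(expressing) = a + b, where a is editing and b is background.

3. Matched strains share that background, so E(control) = r + b, where r is editing by any remaining ADAR. Here r = 0, and the control measures b directly.

4. It follows that S = 1 − E(control)/E(expressing) = a/(a + b). The score is the fraction of the signal that is real editing.

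5. Obtain regions by pooling the expressing replicates, merging same-type mismatches within 100 nucleotides and initially requiring five sites. Isolated sites need their own assessment. Recount identical regions in both strains, and leave poorly covered ones unscored because their ratios are unstable.

6. Accept S ≥ 0.85, which means that editing explains at least 85% of the signal. Call clusters with S near zero false, and treat intermediate values as ambiguous.

7. ADAR1 does not produce C-to-T or G-to-A changes. Score those in the same way, and tighten the thresholds if they exceed a few percent of accepted clusters.

Findings on the size of r in mammalian cells are mixed, so anyone transferring this rule should check it by calling clusters directly in their control. In this yeast control, A-to-G should show no appreciable excess over other transitions, and the group can apply S to its existing data.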